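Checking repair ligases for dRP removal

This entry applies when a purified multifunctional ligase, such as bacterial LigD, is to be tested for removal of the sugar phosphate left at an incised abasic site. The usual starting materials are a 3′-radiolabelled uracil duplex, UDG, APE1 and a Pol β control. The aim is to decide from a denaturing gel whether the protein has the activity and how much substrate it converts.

Either let the enzyme fill the gap or supply DNA that is already filled. Bacillus subtilis LigD needs this, whereas Pol β does not and so cannot expose the false negative.

1. Give UDG/APE1-cut DNA 0.6 mM MnCl₂ without excess EDTA. Compare no nucleotide with 10 µM templated dNTP or NTP, because filling needs cofactors although release does not. Avoid ddNTP, which is inserted poorly.
2. Separately, anneal a fully paired nick with one extra, unpaired, 5′-phosphorylated deoxyuridine on the labelled downstream strand. UDG makes this a dangling dRP. Test without nucleotides, with and without manganese, to separate release from synthesis.
3. Incubate 60 nM enzyme with 0.5–1 nM DNA at 30°C for 30 minutes. Include enzyme-free blanks to correct for decay and uncut DNA.
4. Add fresh NaBH₄ to 100 mM on ice, preserving dRP for 20% urea-PAGE.
5. Report products/(products + remaining dRP). Include 5′-phosphate, adenylated and alkali-resistant ligated strands, because ligase can purify already adenylated.
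6. Compare both substrates for every new protein, since the requirement is known only from endpoint gels with one enzyme.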